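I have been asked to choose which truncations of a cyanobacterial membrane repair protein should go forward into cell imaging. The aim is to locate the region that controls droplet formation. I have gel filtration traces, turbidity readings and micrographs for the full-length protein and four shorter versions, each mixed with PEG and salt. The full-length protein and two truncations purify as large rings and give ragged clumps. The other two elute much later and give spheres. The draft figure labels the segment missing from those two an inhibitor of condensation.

That label could mistake an assembly contact for a dedicated inhibitory region. The constructs giving spheres also seem to have lost their rings. Rings can lock up flexible regions and clump under crowding even when their subunits condense perfectly well, so I need to compare all five as free subunits.

I will titrate urea, following size by light scattering and folding by circular dichroism, and take the lowest concentration that dissociates the rings while sparing every construct's core. Each protein must meet urea before PEG and salt, and the urea must stay. If 3 M suffices, I can mix protein in 4 M urea with an equal volume of 2 M urea, 200 mM NaCl and 20% PEG 8000, all buffered, then image after fifteen minutes.

The late-eluting constructs get identical treatment, since urea weakens condensation. Once their size is confirmed, they also provide assembly-defective controls without urea. If the full-length subunits form droplets, I will relabel the segment as needed for assembly before choosing constructs. If the cores unfold first, this comparison cannot settle the matter.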